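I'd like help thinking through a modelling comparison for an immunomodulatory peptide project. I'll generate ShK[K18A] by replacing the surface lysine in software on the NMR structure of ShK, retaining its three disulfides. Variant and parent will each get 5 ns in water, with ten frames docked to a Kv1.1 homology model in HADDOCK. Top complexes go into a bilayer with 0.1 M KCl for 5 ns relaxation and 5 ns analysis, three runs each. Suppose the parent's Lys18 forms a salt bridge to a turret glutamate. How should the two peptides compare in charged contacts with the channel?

One difference between your two starting models is that the parent's fold was measured, whereas the variant's is assumed. If K18A really refolded the peptide, 5 ns in water would not reveal it, and that error would not cancel. To change the answer, though, the substitution would have to rearrange the binding face. You are replacing an exposed lysine with alanine, which is well tolerated in helical regions, in a small peptide held by three disulfides. A local adjustment is much more likely than a different fold, so the starting model is reasonable.

The other difference is that each peptide is docked separately. The variant could receive a different pose by chance and keep it through 10 ns in the bilayer, making unrelated contacts appear to be gained or lost. Sharing a homology model doesn't cancel that. However, both peptides keep Lys22, which anchors in the pore, and the rest of the binding surface, so similar poses are likely. Overlaying the complexes will show whether that holds. A neighbouring lysine or arginine might also pick up the freed glutamate, but full compensation would require it to reach that site without giving up a contact of its own. Occasional contact with the flexible turret is more plausible than a stable replacement.

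I would expect ShK[K18A] to make fewer charged contacts with Kv1.1, most simply one fewer salt bridge. Alanine cannot form the Lys18 interaction with the turret glutamate, while Lys22 in the pore and most other charged contacts should persist. Compare contact occupancies residue by residue so that this loss stands out from turret fluctuations. It would be consistent with weaker Kv1.1 binding, although contact counts alone won't tell you by how much.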